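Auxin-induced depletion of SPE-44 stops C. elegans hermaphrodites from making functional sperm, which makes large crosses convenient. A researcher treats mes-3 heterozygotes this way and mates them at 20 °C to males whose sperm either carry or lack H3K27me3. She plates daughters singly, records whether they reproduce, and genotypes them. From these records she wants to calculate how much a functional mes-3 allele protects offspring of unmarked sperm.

Each sterile fraction reflects sperm marking, offspring genotype g, and conditions c, meaning maternal background and temperatures. Holding the last two fixed isolates the sperm effect:

E(g, c) = sterile fraction with unmarked sperm − sterile fraction with marked sperm.

Zygotic protection is then P(c) = E(homozygote, c) − E(heterozygote, c).

If the conditions expose no defect, both terms approach zero whatever the allele can do. Fertile heterozygotes therefore cannot establish rescue. A large E reportedly requires mes-3/+; fem-2(ts) mothers, and even their heterozygous offspring are mostly sterile, leaving P at only about 0.2. Blocking selfing with auxin need not reproduce that sensitization.

It follows that she should first measure E with parents from mes-3(bn35)/hT2-GFP; fem-2(b245ts). She should shift L4s to 24 °C, use their feminized heterozygous daughters as mothers, and keep fathers, matings and offspring at 15 °C, repeating this independently at least three times. Comparative evidence for the background requirement is lacking, so she should next vary the selfing block and rearing temperature separately, with maternal temperature history unchanged. Each P must be reported with its conditions.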